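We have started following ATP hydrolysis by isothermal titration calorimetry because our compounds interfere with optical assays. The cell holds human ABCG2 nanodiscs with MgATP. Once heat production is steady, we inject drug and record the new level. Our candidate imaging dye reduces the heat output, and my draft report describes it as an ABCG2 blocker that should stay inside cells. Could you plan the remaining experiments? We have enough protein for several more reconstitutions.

Reporting a blocker now could misidentify a dye that ABCG2 readily exports. Heat output tracks hydrolysis, and a transported compound can reduce hydrolysis. Topotecan does so in nanodiscs despite stimulating the same protein in liposomes.

After background correction, thermal power is proportional to (1 − f) × v_empty + f × v_loaded, where f is the share of pumps cycling with cargo. Empty pumps run fast in discs, so cargo that accelerates them in liposomes can become a brake. The probable cause is slower closure of the nucleotide-binding domains, which must also squeeze the drug cavity. There is still room above the disc baseline, as the smaller estrone-3-sulfate raises it.

I would proceed in this order.

1. Take your expectations only from matching discs. In MSP1D1 with brain polar lipid and cholesteryl hemisuccinate, expect less heat with topotecan and more with estrone-3-sulfate.
2. Using one preparation, inject vehicle, dye, estrone-3-sulfate, topotecan and the inhibitor Ko143 in separate runs. Begin at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM final substrate. Match solvents, subtract protein-free injections, and check that ATP is not running out.
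3. Vary the dye concentration to size the effect, then verify its direction with newly assembled discs.
4. Run the same set in proteoliposomes. Report turnover per active transporter beside the fold change, since slowed discs may still outpace stimulated liposomes.
5. Let transport decide the report. Incubate proteoliposomes with dye, with and without ATP, and with ATP plus Ko143. Remove free dye and quantify uptake by LC-MS. Competition with a labeled substrate cannot establish transport, and heat cannot give flux, because roughly twenty ATP may be spent per molecule moved.

The reversal has little replication behind it. Sterol differences may contribute along with the scaffold, and slower closure is an inference from structures. Your dye's size therefore cannot substitute for the uptake measurement.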